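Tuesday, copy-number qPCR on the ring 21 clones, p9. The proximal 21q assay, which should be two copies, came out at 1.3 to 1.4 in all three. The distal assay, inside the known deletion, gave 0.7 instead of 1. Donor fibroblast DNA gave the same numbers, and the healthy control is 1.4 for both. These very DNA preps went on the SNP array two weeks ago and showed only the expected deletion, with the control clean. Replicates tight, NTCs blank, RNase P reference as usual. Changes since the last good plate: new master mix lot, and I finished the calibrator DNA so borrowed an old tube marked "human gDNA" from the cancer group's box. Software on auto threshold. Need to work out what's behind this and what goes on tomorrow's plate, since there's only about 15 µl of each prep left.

The borrowed calibrator is almost certainly the problem. Everything, including the healthy control, reads about two thirds of expected, and the array has already cleared these preps. If that tube is cancer line DNA with three copies of 21q per two of RNase P, calling it diploid turns 2 into 1.33 and 1 into 0.67, just as I'm seeing. The master mix and auto threshold are distant runners-up, since effects shared with the calibrator should largely cancel.

1. Today, without using any DNA, I'll reanalyse Tuesday's run with the healthy control as the two-copy calibrator. That should put the clones and fibroblasts at 1.9 to 2.0 proximal and 1.0 distal.

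2. Rescaling alone won't identify the cause, so I'll apply the same manual thresholds to this run and the last good one, then compare ΔCt (target minus RNase P). If the control is unchanged and the borrowed DNA sits about 0.5 to 0.6 cycles lower, it's the tube. If the control has shifted too, the mix needs testing. I'll also ask the cancer group what the tube contains.

3. Tomorrow's plate gets the borrowed DNA, an independent known diploid DNA and NTCs, with both assays in triplicate, using 10 ng per 10 µl reaction. I'll add the healthy control from a 5 ng/µl working dilution, which costs about 60 ng with RNase P duplexed. If any old mix remains, I'll run the two expendable DNAs in both lots. The clone and fibroblast preps stay in the freezer.

If the borrowed DNA reads about three copies against the normals, that settles it, and Tuesday's recalibrated results stand. If the lots disagree or the two normals don't match, I'll run a dilution series of the plentiful normal DNA, looking for matched efficiencies of 90 to 110%, before spending any patient sample.

For future plates, I'll make a large prep from the array-checked control, extracted the same way as the samples, and freeze single-use calibrator aliquots.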